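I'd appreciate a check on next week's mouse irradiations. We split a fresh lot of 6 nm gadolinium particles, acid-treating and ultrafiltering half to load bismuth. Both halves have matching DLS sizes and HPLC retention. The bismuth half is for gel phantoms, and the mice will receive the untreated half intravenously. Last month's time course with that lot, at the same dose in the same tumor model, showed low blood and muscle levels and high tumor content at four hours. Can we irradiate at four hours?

Yes, go ahead at four hours. An interval needs remeasuring when particles near the renal filtration threshold have been reprocessed, because a size shift too small for DLS to resolve may slow their clearance. Your mice are getting the untreated material, whose blood and tumor levels you already measured at this dose in this model. Inject as before, stagger the injections so that every animal reaches the beam on time, and include your normal controls. No additional sizing or time course is needed.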